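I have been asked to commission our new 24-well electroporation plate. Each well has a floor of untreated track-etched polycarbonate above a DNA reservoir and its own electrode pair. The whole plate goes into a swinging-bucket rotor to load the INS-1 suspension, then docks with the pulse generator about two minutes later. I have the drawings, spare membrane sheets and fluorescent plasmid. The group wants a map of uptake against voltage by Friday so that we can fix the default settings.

A quick voltage map could show weak uptake everywhere and make me blame the electrodes, or settle on a needlessly harsh default, when the well floors are at fault. This plate still gives cells just two minutes to attach. The rotor positions them, but sealing probably depends on how fast they grip the material, and untreated polycarbonate performs badly with INS-1 on that schedule.

So my first variable is the floor. I will have spare sheets given roughly 12 nm of alumina by atomic layer deposition at 90 °C, which takes 24 nm off the pore diameter. I will mix coated and untreated wells across the plate, spin at 200g for one minute, keep the real docking delay, pulse identically and read fluorescence at once. I will also watch spare wells for five hours, since clumping would point to poor adhesion. Fibronectin is a doubtful shortcut, although the evidence against it is slim.

I expect alumina to win clearly, but must confirm that in this geometry. Then I can map voltage on the better surface, counting the cells remaining at 48 hours.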